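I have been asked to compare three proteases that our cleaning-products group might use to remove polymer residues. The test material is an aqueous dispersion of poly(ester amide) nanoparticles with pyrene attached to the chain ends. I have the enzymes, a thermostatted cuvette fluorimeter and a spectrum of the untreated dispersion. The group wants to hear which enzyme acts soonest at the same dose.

I shouldn't wait for I(387 nm)/I(376 nm) to drop. It starts water-like in this material, around 0.61, and hydrolysis pushes it towards 0.67–0.69. Because it can then sag, a single fixed-time reading could penalize my best enzyme. I'll scan repeatedly at one temperature, subtract the untreated value, and order the enzymes by how soon each trace peaks, without calling that complete removal. I can't assume these proteases behave like proteinase K, so I'll include enzyme-free and base-hydrolysed controls and check the order by light scattering.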